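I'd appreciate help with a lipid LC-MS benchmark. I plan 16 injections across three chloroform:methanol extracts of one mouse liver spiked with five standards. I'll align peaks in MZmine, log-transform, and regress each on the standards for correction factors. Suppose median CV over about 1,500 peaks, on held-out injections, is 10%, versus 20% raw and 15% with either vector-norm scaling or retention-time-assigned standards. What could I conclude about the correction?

You could conclude that, for this liver matrix and method, regression on the standards removes more technical variation than either alternative. It halves the median CV relative to raw data and cuts it by a third relative to the other corrections.

The held-out evaluation is what makes that convincing. Five predictors fitted to so few injections will absorb some noise by chance, but that would not improve injections excluded from the fit. The gain also makes physical sense, since each peak gets its own weighting of the standards, whereas a single scaling factor or the nearest-eluting standard may track its behaviour poorly.

Log transformation does give noisy, weak peaks a large spread, which might seem to disadvantage them. However, that spread reflects their already high relative error, and each peak is fitted separately, so they cannot degrade the other fits. With all CVs compared on the original intensity scale, any penalty is already included in your 10%. You can report better repeatability for the typical peak across these extracts and injections.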